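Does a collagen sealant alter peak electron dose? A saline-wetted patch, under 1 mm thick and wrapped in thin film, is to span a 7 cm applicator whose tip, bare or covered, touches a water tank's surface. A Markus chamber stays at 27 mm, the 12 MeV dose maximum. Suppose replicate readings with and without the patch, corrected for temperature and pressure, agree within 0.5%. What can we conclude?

I start with what this measurement assumes. Chamber dosimetry in water relies on everything in the beam stopping and scattering electrons roughly as water does. Wet collagen is mostly water and light elements, with a density near unity, and thin plastic film adds very little material. Nothing here would scatter strongly or generate appreciable extra bremsstrahlung. Electrons at 12 MeV lose roughly 0.2 MeV per millimetre of water, so I expect the patch to act like less than a millimetre of extra depth.

I do wonder whether the patch could push water aside at the tip, so that the lost water offsets the added collagen and hides its effect. The most it could displace is about its own thickness. For that to conceal a meaningful change, dose would have to vary by a percent or more per millimetre at the chamber. At 27 mm, however, the chamber sits on the broad maximum of the depth dose curve, where a millimetre changes the reading by a few tenths of a percent at most, as a rough estimate. Whether the patch replaces water or adds to it, I would get essentially the same answer.

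That flatness also makes me ask whether a fixed chamber could miss a displaced peak. The peak may move toward the surface by a fraction of a millimetre, but the reading at 27 mm would still represent its height very closely. Such a shift would matter more on the steep distal falloff, which this measurement does not examine.

I would conclude that the wetted patch does not alter peak dose beyond about 0.5% for this 12 MeV beam and 7 cm applicator, so no output correction is warranted. The result does not establish that surface dose or range is unchanged, although any range shift should be about a millimetre or less.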